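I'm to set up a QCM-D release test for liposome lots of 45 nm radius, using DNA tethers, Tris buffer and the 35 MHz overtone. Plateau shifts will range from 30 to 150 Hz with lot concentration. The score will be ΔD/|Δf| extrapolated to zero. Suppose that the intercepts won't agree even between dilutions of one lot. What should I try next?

I notice that my denominator spans a fivefold range. A quotient stays put across such a range only if top and bottom move in proportion. I'm reminded of blots for the kinase AKT, where an inhibitor can deplete the total protein and so raise the phosphorylated-to-total ratio through the denominator.

My equivalent is |Δf|. With tethered spheres it falls in step with coverage, while ΔD falls more slowly, as coverage^0.85. Dilute lots would score over a quarter higher than concentrated ones by endpoint ratio, with intercepts little better, and I'd reject good material.

Going more dilute won't rescue the intercept, because the ratio keeps rising, about 40% per tenfold drop. That extrapolation belongs to directly adsorbed particles. I'll reanalyse the traces, zeroing just before binding and binning so that the plateau doesn't dominate. If the log–log slopes are near 0.85, I'll fit ΔD = a|Δf|^0.85, check that dilutions agree on a, and set the release limits on that.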